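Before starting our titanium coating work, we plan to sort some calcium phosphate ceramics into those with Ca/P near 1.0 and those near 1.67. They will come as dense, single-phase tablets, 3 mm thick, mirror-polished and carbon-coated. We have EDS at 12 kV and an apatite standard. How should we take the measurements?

Charging is the usual concern with ceramics, but your carbon film will deal with that once grounded.

Sorting by Ca/P does recall a difficulty with anodized coatings, where spectra taken from above can read high and scramble a ranking. The suspected causes all require either relief that alters X-ray escape, or different materials within the beam's reach. Your tablets have neither. Their faces are polished and they are one phase throughout, so a cut would only expose an equivalent surface.

Measure them face-on. Mount each tablet level, connect its carbon film to the stub, and collect spectra from several separate fields under the same conditions as the standard. Sort them by mean atomic Ca/P, and report the spread.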